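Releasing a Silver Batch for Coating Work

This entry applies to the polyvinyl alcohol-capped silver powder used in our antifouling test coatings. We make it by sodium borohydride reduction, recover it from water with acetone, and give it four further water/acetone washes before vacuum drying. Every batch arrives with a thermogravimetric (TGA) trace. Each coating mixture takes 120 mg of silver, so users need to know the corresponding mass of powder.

1. Log the TGA residue fraction, R, as "maximum silver", however flat the trace. Our reductant becomes sodium borate, which can dissolve and reprecipitate in each wash and is left behind on heating. Even well-washed powder may carry around a fifth of its crystalline mass as borate. That estimate is weakly established, so never use it as a standard deduction.

2. Collect a powder diffraction scan over about 5 to 90° 2θ using copper radiation. Start low because the telltale borate reflections lie below the first silver line at about 38°.

3. Fit all crystalline phases by the Rietveld method to obtain weight fractions S for silver and T for tincalconite, a sodium borate hydrate. Treat these as approximate. The fit misses polymer and amorphous borate, and strong X-ray absorption can depress silver's share.

4. Calculate a provisional silver fraction, w = R × S / (S + 0.69T). The factor appears because tincalconite keeps 69% of its mass when its water is driven off.

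5. Assay silver before releasing the batch. This step matters most because it is independent of what else the powder contains. Dissolve an accurately weighed sample in nitric acid in the fume hood, then use plasma emission, atomic absorption or thiocyanate titration.

6. Label the jar with 120 mg divided by the assayed fraction. For example, a fraction of 0.60 would require 200 mg of powder.

7. Set the assay beside R. Matching values support an all-silver residue. If the assay is lower, order boron and sodium measurements to identify the difference. A TGA step below about 200 °C can signal hydrate water, but a missing step does not clear the batch.

8. Where salt is unwanted, clean the particles by dialysis, ultrafiltration or centrifugation using only water, which keeps borate dissolved. Assay again, since the composition will have changed. Expect uncleaned powder to leave its salt in coatings that simply dry, whereas those coagulated in water may lose it.

9. Skip the borate correction for batches made without boron reagents or demonstrated to be free of salt, because there is no borate to subtract.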